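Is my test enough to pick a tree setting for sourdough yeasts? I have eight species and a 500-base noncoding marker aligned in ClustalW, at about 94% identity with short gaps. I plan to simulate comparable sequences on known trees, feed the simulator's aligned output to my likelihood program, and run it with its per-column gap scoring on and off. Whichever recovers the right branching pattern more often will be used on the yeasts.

Best answer: Your test needs one more step. Remove every gap from the simulated sequences and realign them with your own ClustalW settings.

The simulator knows which bases are homologous, whereas ClustalW sometimes collapses separate columns into one, even in sequences as close as yours. An indel model takes the collapsed column literally and fits a false history. It can thus win comfortably on perfect alignments yet finish just behind on the kind you actually have.

Tune the simulations until identity and gap content match your yeasts after realignment. Run both settings on both versions, and turn the proportions of correct topologies into a relative difference:

100 × (indel − missing) / max(indel, missing).

Bootstrap over simulated trees for an interval, and decide from the realigned value. Negative values favor gaps as missing, which is also the sensible default meanwhile. A few percent either way says little about your particular tree.

Should relative branch lengths become important, score them separately, because the indel model can lose on branching pattern and still do better there.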